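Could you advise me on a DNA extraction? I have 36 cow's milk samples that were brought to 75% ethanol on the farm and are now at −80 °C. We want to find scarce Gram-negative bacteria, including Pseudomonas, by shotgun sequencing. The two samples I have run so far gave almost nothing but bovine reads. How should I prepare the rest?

Start with HostZERO host depletion, after pelleting the milk and thoroughly removing the ethanol. Total extraction buries rare bacteria in cow DNA, and your storage does not rule out selective lysis: a Gram-negative target can remain detectable at a few tens of cells per mL.

Evidence for ethanol tolerance covers only one species and kit, so first process split samples with and without depletion, including unspiked milk and milk spiked before preservation. Continue if target reads per million rise and clearly exceed background. Sequence blanks for each kit, because reagent DNA can mimic a gain in Pseudomonadaceae.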